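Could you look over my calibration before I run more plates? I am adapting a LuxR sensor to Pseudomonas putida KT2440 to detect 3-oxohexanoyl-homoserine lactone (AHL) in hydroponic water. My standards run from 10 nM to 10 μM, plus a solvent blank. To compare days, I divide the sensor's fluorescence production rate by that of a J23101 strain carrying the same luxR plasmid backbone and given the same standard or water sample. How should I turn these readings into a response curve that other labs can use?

Change the reference treatment first: give that strain clean medium and solvent, with no AHL standard or sampled water. In E. coli, LuxR plus AHL can repress J23101, increasingly at high doses. If that happens in your host, your denominator shrinks as the signal rises, exaggerating the response and bending the curve.

Using background-subtracted fluorescence F and optical density OD, average S = (dF/dt)/OD over exponential growth. Divide every sensor value on a plate by the same S from the solvent-only reference. Report these Relative Promoter Units with the reference's LuxR and AHL status. Your existing solvent blanks let you recalculate earlier plates.

The evidence is narrow even in E. coli, and I cannot assume it transfers to P. putida. Test J23101 with and without LuxR, each with and without 10 μM AHL. For the LuxR strain, calculate r = 1 − S(with AHL)/S(without AHL). Include PlacIQ, after confirming that it expresses in your host. A drop that needs both components and spares PlacIQ indicates specific repression, whereas a shared drop suggests a global effect. Healthy growth does not exclude repression.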